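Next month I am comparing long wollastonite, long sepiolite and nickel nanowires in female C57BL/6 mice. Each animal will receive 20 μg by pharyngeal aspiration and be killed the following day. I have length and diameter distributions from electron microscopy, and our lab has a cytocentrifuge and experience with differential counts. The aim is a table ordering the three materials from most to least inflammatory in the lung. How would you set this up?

Most people would lavage every mouse and sort the materials by granulocyte count. That can put them in the wrong order. A wash retrieves only loose cells from the spaces it enters, and lung badly congested by long mineral fibres may give up few of them. Your table needs evidence from the tissue as well.

Before dosing, divide each group into mice for lavage and mice whose lungs will be fixed unwashed, with the same dose and interval. Do this for vehicle, short-fibre and long-fibre controls too. If numbers are tight, consider ligating one lung for sections and washing the other with less fluid.

Use your microscopy to estimate mean fibre mass as density × π × diameter² × length / 4. Divide 20 μg by that mass and report the fibre numbers, which may differ considerably.

The next day, give the lavage mice three washes of 0.8 mL cold saline, log recovery, and multiply total cells by the proportion of granulocytes. Instil the unwashed lungs with 10% formalin and embed the lobes flat. Cut 4 μm sections of each lobe for haematoxylin and eosin, as a single lobe can miss scattered lesions. Someone blind to treatment should score infiltrates, early granulomas and interstitial thickening on a preset scale, including the areas around bronchioles and vessels.

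Now put counts and scores in adjacent columns. Where they agree, that is your order. If sepiolite, say, combines severe lesions with a middling count, the count is probably too low, and its position is tied or unresolved. Reserve "weakly inflammatory" for materials low in both columns.

Distrust the lavage order if your long control appears only in tissue. Inspect recovery wherever the columns conflict, remembering that fluid can return while cells stay behind. Neither the cause nor the size of this bias is established, so leave counts uncorrected, and draw no conclusions about long-term safety.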